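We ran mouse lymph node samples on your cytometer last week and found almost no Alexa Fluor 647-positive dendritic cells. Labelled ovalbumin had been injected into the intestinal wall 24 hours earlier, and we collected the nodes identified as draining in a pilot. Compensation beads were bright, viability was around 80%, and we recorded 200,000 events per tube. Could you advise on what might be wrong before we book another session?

My best bet is too few migratory dendritic cells analysed: 200,000 events may include only a few hundred, with a minority labelled. Bright beads make a detector fault unlikely. I would check these in order:

- For recovery, digest nodes with collagenase D (1 mg/mL) and DNase I (0.1 mg/mL) for 30 minutes at 37°C, then record 1 to 2 million events.
- Injections can leak into the lumen, so confirm a persistent bleb.
- Run nodes separately, since pooling dilutes the signal. If your pilot used blue dye, which can spread to extra nodes, remap with Chinese calligraphy ink (not India ink).
- Signal may be weak by 24 hours, so add a 16-hour harvest.

Before booking, regate your files on CD11c-positive, MHC II-high cells. Few cells suggests poor recovery, while plenty without label suggests delivery, node choice or timing. Next time, bring an uninjected node and cells incubated with your ovalbumin for an hour at 37°C as negative and positive controls.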